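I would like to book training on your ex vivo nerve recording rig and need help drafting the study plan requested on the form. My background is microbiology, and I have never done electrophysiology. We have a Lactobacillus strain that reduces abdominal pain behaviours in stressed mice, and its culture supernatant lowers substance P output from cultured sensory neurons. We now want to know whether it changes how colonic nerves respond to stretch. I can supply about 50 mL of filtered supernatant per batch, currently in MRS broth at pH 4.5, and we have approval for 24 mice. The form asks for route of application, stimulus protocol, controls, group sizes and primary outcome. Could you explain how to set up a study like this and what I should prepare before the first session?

I can't book the rig, so send the plan below to whoever runs it. I would test luminal supernatant against matched medium during prolonged colonic distension. Standard brief ramps probably release little substance P, so they could miss your effect. The other obstacle is the broth, since both acid and MRS ingredients can affect afferents themselves.

1. For route, perfuse the lumen for 30 minutes, starting at 1:10 in Krebs at pH 7.4. This mimics where the bacteria live. Bath application is a useful follow-up if you suspect that the epithelium limits access.
2. For the stimulus, cannulate the distal colon in carbogenated Krebs at about 34°C, with atropine and nifedipine (10 µM each) to suppress contractions. Record from the lumbar splanchnic nerve, commonly used for nociception. Run two stable reference ramps to 40 mmHg at 1 mL/h, treat, then fill once with the treatment solution to 120 mmHg (beyond physiological pressures) over about 10 minutes. Finish with 1 µM capsaicin to check responsiveness.
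3. For controls, use uninoculated MRS matched for dilution, pH, lactate and osmolality. Randomise and code the solutions, and give each prep only one. Later, an inactive strain would test specificity, and brief ramps would test for effects on general excitability.
4. For group sizes, allow four mice for training and piloting, then ten per group, expecting about eight usable recordings each. That detects only large effects, around 1.5 standard deviations, so keep to two groups.
5. For the primary outcome, use the area under the test ramp's firing versus pressure curve, with resting firing subtracted, normalised to the peak increase in the second reference ramp. The mouse is the replicate. Spontaneous firing and compliance are secondary outcomes.

This stimulus is not widely validated, so check in pilot and surplus tissue that blocking substance P's receptor (10 µM aprepitant) lowers firing, by perhaps a third. Otherwise a negative result says little.

Use stressed mice throughout if your approval covers it, since your behavioural effect was in that model and healthy tissue may show little inhibition.

Before the first session, pool your batches, freeze single-use aliquots at -80°C and confirm that the neutralised, diluted material still lowers substance P output. Ask for the rig's perfusion volume, because 30 minutes at 0.2 mL per minute needs just 0.6 mL of supernatant, whereas bath perfusion needs far more. Broth foams when bubbled, so add it to pregassed Krebs. Dissection usually takes several weeks to learn, so ask to practise on surplus tissue.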